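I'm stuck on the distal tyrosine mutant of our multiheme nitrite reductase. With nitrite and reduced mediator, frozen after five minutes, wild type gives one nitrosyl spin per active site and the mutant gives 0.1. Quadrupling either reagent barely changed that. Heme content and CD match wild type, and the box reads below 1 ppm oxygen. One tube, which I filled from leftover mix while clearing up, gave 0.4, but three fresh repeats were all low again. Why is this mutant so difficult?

My best bet is that the mutant is simply slow. Your leftover mix probably sat longer before freezing, and it gave four times the signal. Active-site mutants can need over an hour, probably because slow loss of the proximal ligand pulls an unfavorable reduction forward. Losing the tyrosine could also slow proton delivery to bound nitrite. More reagent wouldn't fix either.

Make one mix, keep it sealed at constant temperature, and freeze tubes at 5, 15, 30, 60, 120 and 240 minutes, with wild type controls at both ends. If conversion is first order and goes to completion, 0.1 at five minutes predicts 0.4 at about 25 minutes and 0.9 at two hours. Follow it by UV-visible too, checking that the mediator stays reduced.

- If the signal keeps climbing, freeze future samples at the plateau.
- If it levels off low with the mediator still reduced, the mutation may have shifted the heme potential, so try a somewhat lower-potential mediator. Going too low risks reducing the nitrosyl further.
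- If it stalls or falls as the mediator oxidizes, NO release and turnover are probably exhausting the reductant. Add about 30 equivalents of DEA NONOate (1.8 mM for 60 µM enzyme) at 30 minutes to push NO back on, cap, and freeze an hour later. Alternatively, add more mediator or freeze at the peak.

A sharp triplet at g = 2.01 indicates a five-coordinate nitrosyl, which may lie off the catalytic cycle.

If time makes no difference, look for ferric heme near 10 K and try excess NO donor on reduced mutant. A full signal would show that it can hold NO and that the defect lies in making it from nitrite.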